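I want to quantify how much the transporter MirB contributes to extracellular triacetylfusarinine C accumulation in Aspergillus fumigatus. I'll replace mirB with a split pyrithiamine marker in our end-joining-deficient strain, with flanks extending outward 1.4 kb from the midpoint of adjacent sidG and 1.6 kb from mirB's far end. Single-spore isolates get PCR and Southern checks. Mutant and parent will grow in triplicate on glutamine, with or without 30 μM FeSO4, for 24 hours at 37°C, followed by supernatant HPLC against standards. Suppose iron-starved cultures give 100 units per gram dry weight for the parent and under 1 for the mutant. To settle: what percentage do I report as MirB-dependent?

Your calculation assumes that parent and mutant differ only in MirB, so it helps to trace exactly what the construct removes. Homologous recombination replaces everything between the inner ends of the two flanks. If one flank starts at the midpoint of sidG and runs outward, you will delete mirB, the intergenic region and the nearer half of sidG.

That matters because SidG is the acetyltransferase that converts fusarinine C into triacetylfusarinine C. Losing half the gene will almost certainly inactivate it, which alone is enough to take your reading from 100 to under 1, whatever MirB does. PCR and Southern checks against the intended design will pass, since the damage is built into that design. Normalising to dry weight will not remove it, and the iron-replete cultures will only show that the pathway is repressed.

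The direction of the result is also a warning. MirB imports ferric triacetylfusarinine C, so a strain lacking only the transporter should still secrete the siderophore while failing to recover it. I would expect unchanged or greater accumulation per gram. Your planned mutant should instead show plentiful, probably increased, fusarinine C with almost none of its acetylated product, which you can check in the same chromatograms.

You cannot report any percentage as MirB-dependent from this strain. The drop of more than 99% belongs to a mirB sidG double mutant and most likely reflects lost synthesis. Redesign the replacement within the mirB coding sequence, preserving sidG and its regulatory region, then confirm sidG expression under iron starvation and complement with mirB alone. If the strain already exists, restoring sidG should bring the siderophore back, whereas restoring mirB should not.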